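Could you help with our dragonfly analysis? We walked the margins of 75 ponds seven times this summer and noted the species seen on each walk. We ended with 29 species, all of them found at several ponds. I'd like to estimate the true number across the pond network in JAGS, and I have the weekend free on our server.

Use a data-augmented occupancy model, but pilot it before committing the weekend. Average [1 − ψ(1 − (1 − p)^7)]^75 across its community distributions of occupancy ψ and detectability p to gauge the unseen fraction.

Yours is probably minute. With Beta(0.001, 1) on inclusion, that is precisely when JAGS's inclusion indicators crawl and richness R-hat can exceed 1.5 or reach infinity, even in long runs. Patchier data usually mix better, yet produce wide, often overstated totals.

Give chains different initial indicators, evaluate hyperparameters separately and plot richness per chain. A flat line at 29 can mimic precision, so mention any persistent sticking with your estimate.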